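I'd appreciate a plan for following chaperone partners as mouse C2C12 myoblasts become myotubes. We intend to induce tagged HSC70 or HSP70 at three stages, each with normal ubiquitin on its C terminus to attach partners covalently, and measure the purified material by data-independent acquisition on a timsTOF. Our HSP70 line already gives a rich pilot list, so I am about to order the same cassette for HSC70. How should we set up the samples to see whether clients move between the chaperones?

Change the cassette to K48R ubiquitin before ordering, and remake the HSP70 line to match. Your pilot cannot vouch for HSC70. Despite their similarity, HSP70 tolerates a wild-type fusion, whereas HSC70 can go from a thousand or so detectable partners to practically none. Lysine 48 probably starts chains that deliver the trapped complexes to the proteasome. A better instrument cannot recover material the cells have destroyed, and you could wrongly conclude that HSP70 handles everything at every stage.

1. Verify K48R by sequencing every construct. This matters more than any later choice.
2. Derive a ΔGG control from each bait by deleting ubiquitin's two terminal glycines. Include a line expressing the tagged ubiquitin alone.
3. Induce for the same duration at each stage. Blots should show a conjugate ladder with active baits and none with ΔGG.
4. Collect about twelve active and twelve ΔGG samples per bait and stage, and purify under denaturing conditions. If that is too costly, drop a stage before cutting replicates.
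5. Scale intensities to recovered bait and impute missing values from the lowest 5%. Within each stage, calculate enrichment as mean active intensity over mean ΔGG intensity.
6. Obtain p-values from 1,000 random label reassignments, apply a 5% false discovery rate, and exclude ubiquitin-only hits.
7. Confirm recovery of HOP, HIP and HSP90. Then compare enrichment across baits and stages, trusting shifts that recur in independent differentiations.
8. Distinguish likely clients with a substrate-binding mutant, such as HSC70 V438F, also carrying K48R. Clients should fall away while major co-chaperones remain.

The supporting evidence comes from one human cell line, and degradation is an inference. To explore it in muscle cells, compare wild-type and K48R ladders with and without a short proteasome block, bearing in mind that this diagnostic is untested.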